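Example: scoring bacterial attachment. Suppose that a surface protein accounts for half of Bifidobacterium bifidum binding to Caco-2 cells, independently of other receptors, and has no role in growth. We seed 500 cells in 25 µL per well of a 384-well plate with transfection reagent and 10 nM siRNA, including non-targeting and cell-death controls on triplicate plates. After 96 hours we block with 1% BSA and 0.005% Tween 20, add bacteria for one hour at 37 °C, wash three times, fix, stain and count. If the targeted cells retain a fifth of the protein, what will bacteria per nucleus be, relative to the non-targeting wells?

I start with the binding itself. Half is independent of the protein, and the other half falls to a fifth, assuming attachment scales with protein abundance. That gives 0.5 plus 0.1, or 0.6.

The count, though, responds to any bacterium that survives washing. From 500 cells, the layer may still have gaps at 96 hours, so I wonder about bacteria stuck to bare plastic, which would appear even with no cell binding at all. If they made up half the control count, I would read 0.8, whereas a tenth would give only 0.64. BSA and Tween suppress this kind of nonspecific sticking, and three washes remove loose bacteria, so I expect the smaller contribution. Any substantial background would be visible between cells in the images.

Could the denominator mislead me? Fewer nuclei would inflate the background per cell, but the protein has no role in growth, and the non-targeting wells receive the same transfection. Cell number and exposed area should therefore match.

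I expect bacteria per nucleus to be about 0.6 of the non-targeting value, a reduction of roughly 40%, with residual background nudging the ratio only slightly upwards.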